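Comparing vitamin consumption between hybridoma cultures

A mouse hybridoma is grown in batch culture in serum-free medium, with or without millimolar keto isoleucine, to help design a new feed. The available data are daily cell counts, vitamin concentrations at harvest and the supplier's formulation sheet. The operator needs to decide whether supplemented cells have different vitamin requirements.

Likely error: Subtracting harvest values from the formulation sheet can inflate riboflavin consumption. Keto isoleucine can deplete this vitamin before inoculation, possibly by half or more at 10 mM, though evidence is limited. Thiamine forms adducts but is essentially spared.

Check: Quantify riboflavin by standard addition in each complete medium, both fresh and after incubation without cells.

Fix: Calculate consumption as measured initial concentration minus harvest concentration minus chemical loss. Where the media differ, replenish riboflavin, verify its level and repeat the culture before concluding that cellular requirements have changed.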